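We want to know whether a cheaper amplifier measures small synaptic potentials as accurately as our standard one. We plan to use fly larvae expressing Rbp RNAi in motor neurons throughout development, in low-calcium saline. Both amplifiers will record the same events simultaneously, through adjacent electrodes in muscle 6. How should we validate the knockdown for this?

Best answer: Uneven knockdown between larvae is the usual worry, but both instruments see the same events, so it can't bias the comparison. You are also using a supposedly selective alteration, and those often disturb additional functions whose effects get misassigned. Cells with a truncated DNA-methylating enzyme, for example, can make unrelated drugs look demethylating, probably because the enzyme also recruits other repressors poorly.

Rbp RNAi does spread in its effects, roughly halving unc-13 mRNA and lowering cac and Rim. Anyone claiming a direct role for Rbp must measure those partners. But the error requires attributing a phenotype to a gene, and you are only asking whether two amplifiers agree. A small potential serves equally well whichever proteins are missing.

Confirm the genotype, and use the standard amplifier to verify that responses span the amplitudes you care about. Then match the filter settings, record, and plot each pair's difference against its mean.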